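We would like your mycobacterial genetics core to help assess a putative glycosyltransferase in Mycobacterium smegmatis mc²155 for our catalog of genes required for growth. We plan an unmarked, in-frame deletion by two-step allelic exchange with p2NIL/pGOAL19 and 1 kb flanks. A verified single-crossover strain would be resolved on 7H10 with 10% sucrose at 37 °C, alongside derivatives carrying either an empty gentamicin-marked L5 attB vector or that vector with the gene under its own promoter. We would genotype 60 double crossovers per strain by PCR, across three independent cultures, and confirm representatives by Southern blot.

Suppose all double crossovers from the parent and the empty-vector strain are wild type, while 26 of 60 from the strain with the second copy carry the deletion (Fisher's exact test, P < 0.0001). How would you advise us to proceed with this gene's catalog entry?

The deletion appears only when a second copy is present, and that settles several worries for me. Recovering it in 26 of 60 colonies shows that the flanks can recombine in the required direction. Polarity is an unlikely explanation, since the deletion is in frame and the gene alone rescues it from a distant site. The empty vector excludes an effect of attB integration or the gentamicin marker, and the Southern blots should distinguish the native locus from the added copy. What remains untested is whether an established null can grow. Your counts measure how often one emerges from this procedure, and a viable mutant might be outcompeted before plating or lost during counterselection. Complementation could prevent either loss and give the same numbers as a lethal deletion, so calling the gene essential now would risk a false entry.

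The complemented deletion strain offers a direct test, because an incoming L5 vector can displace the one holding its only copy. I would introduce a differently marked empty vector, with a version carrying the gene as the positive control, and select for the new marker alone on 7H10 without sucrose at 37 °C. Keep the plates long enough for small colonies to appear, and genotype survivors for any retained copy. Readily obtained nulls would make the gene dispensable on that medium, whatever prevented their recovery before. Replacement by the control alone would support a growth requirement. Until then, the entry should give your counts and state that essentiality is unconfirmed.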